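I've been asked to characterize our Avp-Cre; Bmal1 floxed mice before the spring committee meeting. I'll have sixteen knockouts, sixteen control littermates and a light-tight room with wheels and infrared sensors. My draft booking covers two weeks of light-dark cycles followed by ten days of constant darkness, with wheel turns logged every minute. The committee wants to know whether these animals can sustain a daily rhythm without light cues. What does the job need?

Ten days won't do. In one line with this genotype, most mice show split, long-period running, then lose a detectable wheel rhythm after roughly 10 to 20 dark days. I could stop just before that happens.

I need at least four weeks, with both genotypes sharing the assay, prior lighting and scoring days. I'll run periodograms on the last seven days and locate any loss on the actograms. That schedule is workable, though not proven best. Controls must score as rhythmic, and knockouts must run enough to score.

Most such knockouts appear to keep a faint home-cage rhythm. Whether that reflects the assay or different cohorts and scoring is unsettled, and labs get different results, so I should test our colony. That means randomizing each genotype to wheel or no wheel, putting sensors on every cage, and extending to five weeks. I'll score the first and last 7 and 14 days, since one week can miss weak rhythms.

I'm booking five dark weeks and reporting the fraction rhythmic by assay and window.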